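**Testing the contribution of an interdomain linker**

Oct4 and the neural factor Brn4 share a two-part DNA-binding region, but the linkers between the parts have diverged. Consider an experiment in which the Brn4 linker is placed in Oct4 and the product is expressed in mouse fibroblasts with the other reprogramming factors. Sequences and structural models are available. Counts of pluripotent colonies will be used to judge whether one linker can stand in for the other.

The answer depends on where the linker is taken to end. It adjoins a cluster of basic residues whose length can vary among paralogs. When the donor's cluster is longer, exchanging equal numbers of residues can enlarge the recipient's cluster as well. A single added arginine may make a partial defect appear complete.

Begin by delimiting the full arginine and lysine run in each parent, including residues outside the formal homeodomain. Align the runs end to end, absorbing any difference as an internal gap. Transfer the segment lying between the upstream domain's last structurally equivalent residue and the donor's run, excluding both. Retain the recipient's entire run, and accept a longer or shorter product. Verify at the assembled junctions that no donor residue extends the cluster.

If a residue could belong to either element, prepare constructs containing and lacking it. Assay them with wild type at equal expression, and ascribe only their shared deficit to the linker. This control matters because the effect is documented for only one paralog pair, and its size may differ in others.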